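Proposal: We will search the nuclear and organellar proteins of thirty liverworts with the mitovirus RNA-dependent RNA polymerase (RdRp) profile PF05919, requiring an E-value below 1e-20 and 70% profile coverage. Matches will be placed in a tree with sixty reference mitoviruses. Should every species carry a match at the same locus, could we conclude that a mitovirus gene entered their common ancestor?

Review: The only evidence of viral identity here is a match to a family that someone else assembled. Such statistics measure similarity to the family's actual members, and say nothing about whether those members were correctly included.

PF05919's alignment has contained reverse transcriptase (RT) relatives, among them group II intron proteins, which liverwort mitochondria encode. An ordinary inherited intron could pass both cutoffs, occupy the same locus in all thirty species, and be reported as an ancient viral insertion. The tree could not object, because it offers only viruses as neighbours.

Even a strong match thus leaves viral origin unproven. Please infer a phylogeny of the profile's source sequences and, if it contains both RdRp and RT groups, train a separate profile on each. Retain only candidates that score clearly higher against RdRp, and add RTs to your reference tree. Discard any with an RT-like PalmScan core or a strong RT BLAST match, and obtain two more kinds of RdRp support before using shared host flanks to argue for an ancestral insertion.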